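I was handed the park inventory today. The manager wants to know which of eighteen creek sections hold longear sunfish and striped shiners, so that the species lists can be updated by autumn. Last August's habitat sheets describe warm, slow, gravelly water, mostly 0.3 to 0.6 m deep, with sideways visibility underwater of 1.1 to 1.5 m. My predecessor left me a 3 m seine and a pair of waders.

I need absences I can believe. The haze makes me want the net, but netting also suffers as clarity falls, and these depths benefit only a snorkeler. For open-water chub, dace and bass, snorkeling often doubles or triples detections over a small seine, and it can keep a lead near 1 m visibility. So I'll snorkel wherever I can see farther than 1 m.

Extending that to my sunfish and shiners is an extrapolation. I'll confirm that I can identify them underwater, then use both methods in several sections, netting last because it disturbs the habitat.

Each section gets at least two daylight visits, covering 150 m upstream at about 2 m per minute. I'll note clarity, depth, current and temperature. Those go into an occupancy model's detection term with species, method and depth squared, and I'll let species, clarity and depth effects vary by method.

With detection p, I miss an occupied section on k independent visits with probability (1 − p)^k. If its interval includes high values, I'll add visits or other gear.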